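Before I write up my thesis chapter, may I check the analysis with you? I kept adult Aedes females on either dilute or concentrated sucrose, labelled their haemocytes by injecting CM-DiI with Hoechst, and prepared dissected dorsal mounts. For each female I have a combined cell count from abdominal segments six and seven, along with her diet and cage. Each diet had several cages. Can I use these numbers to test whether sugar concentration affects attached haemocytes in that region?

Yes, you can use them as they are. The thing to ask about dissected CM-DiI preparations is how close the counted area lies to the flight muscles. When torn, those muscles acquire the dye and make haemocytes in the thorax and first abdominal segment hard to see, so cells there are better counted from outside an undissected mosquito. Your sixth and seventh segments lie far behind that zone, and there is no reason to repeat the work.

Begin with the ordinary checks that both segments are complete on each mount, that the boundaries are consistent and that the counted objects have nuclei. Next, plot the individual counts by diet and cage. Fit a count model, such as a negative binomial regression, with diet as a fixed effect and cage as a random effect. Report the ratio of mean counts between diets with its confidence interval.

In the chapter, describe the dissection and state that your conclusion concerns haemocytes attached to the dorsal wall of those two segments.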